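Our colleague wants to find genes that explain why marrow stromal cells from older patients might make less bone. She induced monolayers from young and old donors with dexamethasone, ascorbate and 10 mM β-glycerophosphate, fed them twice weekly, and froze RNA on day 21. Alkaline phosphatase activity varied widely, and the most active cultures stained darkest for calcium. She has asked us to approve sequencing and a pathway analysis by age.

Alkaline phosphatase varies widely here, and it is the main enzyme freeing phosphate from her supplement. Each donor therefore set its own dose, which rose with differentiation and dropped at feeds. Because free phosphate shifts osteocalcin, osteopontin and bone sialoprotein, an apparent ageing signature could partly reflect exposure.

She should repeat the induction before sequencing, leaving out β-glycerophosphate. Combine 0.3 M dibasic and monobasic sodium phosphate, about 4:1, to pH 7.4, filter-sterilize, and dilute 1:100 into the induction medium. This adds 3 mM for every donor. She should also collect RNA from induced wells given no extra phosphate.

Dark staining cannot vouch for the mineral, and neither can infrared spectra alone. On day 28, she should wash and fix parallel wells using Tris-buffered saline, extract them in 1 M HCl for 48 hours at 37 °C, and centrifuge. Cresolphthalein complexone gives calcium, and malachite green gives phosphate. A molar ratio far under 1.63 suggests nonspecific precipitation.

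Evidence covers few donors and laboratories disagree, so she should first verify steady phosphate in spent medium.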